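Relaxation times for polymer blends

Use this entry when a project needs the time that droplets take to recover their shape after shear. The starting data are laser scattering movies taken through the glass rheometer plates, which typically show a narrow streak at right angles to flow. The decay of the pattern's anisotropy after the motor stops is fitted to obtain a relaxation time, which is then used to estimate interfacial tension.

1. Before fitting, image the empty cell at the movie's optical settings. Glass and optics can create similar streaks, even between crossed polarizers, and distort the apparent decay.
2. Repeat at several lower plate angles, because each exposes different glass and one blank can miss the streak.
3. If streaks show, clean and remeasure. Exclude persistent artifact sectors identically from every frame, since subtracting one blank ignores plate angle.
4. Calculate anisotropy from the remaining pixels and fit it. Keep streaks shown to come from the blend, because they carry the droplet signal.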